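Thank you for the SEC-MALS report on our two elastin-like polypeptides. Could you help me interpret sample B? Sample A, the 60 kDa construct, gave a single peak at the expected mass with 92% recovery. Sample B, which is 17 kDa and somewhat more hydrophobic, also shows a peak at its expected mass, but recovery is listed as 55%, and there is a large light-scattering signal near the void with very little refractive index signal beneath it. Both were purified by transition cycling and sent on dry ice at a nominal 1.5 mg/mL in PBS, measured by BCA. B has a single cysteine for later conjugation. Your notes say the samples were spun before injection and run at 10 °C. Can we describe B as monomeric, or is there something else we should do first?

I wouldn't call B monomeric yet. The main peak is monomer, but 45% of the nominal load is unaccounted for. The void signal represents very little mass, since large particles scatter strongly.

I'd first suspect aggregates lost in the spin. Short, hydrophobic ELPs can stay aggregated well below their cloud point after cycling or freezing, even when longer ones redissolve. This varies between labs, so it needs checking. Other explanations are an inaccurate starting concentration (BCA is unreliable for ELPs) or sticking to the column. Disulfide dimers would appear near 34 kDa.

Please thaw an aliquot on ice and measure A280 (A205 without Trp or Tyr) before and after a cold spin. A low initial reading implicates BCA, while a drop means pelleting. If it drops, bath sonicate another on ice for about 30 minutes and repeat before we reinject. If neither, we should rerun it colder, in lower salt with 1 mM TCEP. With recovery around 90%, you can call it monomeric under those conditions, noting any sonication. Until then, write that "the eluting material was predominantly monomeric" and state the recovery.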